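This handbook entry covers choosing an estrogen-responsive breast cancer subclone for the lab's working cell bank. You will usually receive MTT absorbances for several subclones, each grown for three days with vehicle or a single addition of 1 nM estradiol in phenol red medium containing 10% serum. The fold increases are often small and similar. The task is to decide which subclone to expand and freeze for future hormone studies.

Remeasure before ranking, because secreted factors accumulating in unchanged medium can make responsive subclones look flat.

1. Seed near 10,000 cells/mL to slow that accumulation.
2. After overnight attachment, replace all medium with fresh estradiol or vehicle medium, and repeat daily. Stronger doses, repeat doses and top-ups leave the factors behind.
3. Rank by (treated − blank)/(vehicle − blank), using each subclone's own vehicle, because baseline growth differs.
4. Include unchanged wells and verify with cell counts before banking, since the benefit varies among subclones and rests on limited evidence.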